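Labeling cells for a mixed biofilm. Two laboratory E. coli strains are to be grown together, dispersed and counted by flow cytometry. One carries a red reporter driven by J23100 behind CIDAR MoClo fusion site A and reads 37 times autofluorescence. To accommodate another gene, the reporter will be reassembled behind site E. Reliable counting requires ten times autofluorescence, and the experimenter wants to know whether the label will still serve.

A label's brightness arises partly from contacts between RNA polymerase and DNA upstream of the -35 box. With a minimal promoter, the four-base fusion scar lies in this region. Reusing the same parts therefore does not preserve brightness: expect J23100 to be roughly twelvefold weaker behind E than behind A.

For initial brightness B and an f-fold loss, predict 1 + (B - 1)/f times autofluorescence. Here, 1 + 36/12 = 4, which is too dim for counting. The easiest remedy is to leave the label behind A and move the other gene, checking its expression too.

Otherwise, screen for a spacer, because one designed to be neutral is unreliable. In the E construct, insert 36 random bases between scar and promoter by inverse PCR, using two 5'-phosphorylated primers with 18 degenerate bases each. Digest with DpnI and ligate the blunt ends. Measure about two 96-well plates of clones, and select geometric means matching the original label. Retest and sequence these, check them behind another junction, and verify the final strain before growing biofilms.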